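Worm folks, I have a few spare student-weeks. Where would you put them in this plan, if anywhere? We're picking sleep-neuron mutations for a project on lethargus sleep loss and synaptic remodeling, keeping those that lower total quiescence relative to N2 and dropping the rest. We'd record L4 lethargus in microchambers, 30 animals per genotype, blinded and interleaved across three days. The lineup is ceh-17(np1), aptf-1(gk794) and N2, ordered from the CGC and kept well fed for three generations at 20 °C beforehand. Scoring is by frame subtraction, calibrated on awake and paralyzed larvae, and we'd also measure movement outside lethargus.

The likely result is a large loss of quiescence in aptf-1, which disables sleep induction by RIS, and a small or absent loss in ceh-17, since ALA matters chiefly for stress-induced sleep. General hyperactivity could also lower quiescence, but movement outside lethargus would expose it. Camera noise is covered by the paralyzed calibration, day effects by interleaving, and recent starvation by three well-fed generations.

Other variants in the mutant stock could give just the same reduction. Both alleles came through mutagenesis, and ordering strains from the CGC does not make their backgrounds identical to N2. That would be a serious concern if this comparison were assigning a new function to a gene. Here, however, the candidates were chosen for established defects in sleep neurons, and the expected aptf-1 phenotype is a near absence of immobility, which background variation is unlikely to imitate by coincidence. A modest ceh-17 reduction is much more vulnerable. It could come entirely from background, pass the selection rule, and carry an irrelevant mutation into the synaptic work. More animals would only measure that stock difference more precisely.

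Now suppose a mutant looks like N2. Thirty animals could miss a slight effect, but a slight effect would make a poor tool for sleep deprivation. Sluggish waking could be scored as sleep, although the measurements outside lethargus should reveal that too. Total quiescence could conceal fragmented bouts, but the project is selecting for sleep loss, so the total is the relevant measure. A background modifier that raises quiescence remains possible, and it would cause a useful allele to be dropped.

Background is thus the one uncontrolled risk on both sides of the decision, and it could also affect synapses later. Put the spare weeks into backcrossing both alleles about four times to the laboratory's N2, following them by genotyping, and then run the recordings as designed. Keep each allele whose backcrossed line shows lower quiescence, and drop any whose line does not.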